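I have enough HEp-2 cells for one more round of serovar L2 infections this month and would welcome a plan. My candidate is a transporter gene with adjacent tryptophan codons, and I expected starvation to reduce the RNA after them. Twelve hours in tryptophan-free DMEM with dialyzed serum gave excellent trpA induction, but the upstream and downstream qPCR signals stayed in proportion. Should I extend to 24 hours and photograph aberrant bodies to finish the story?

Spend those cells on harsher treatments. Even withdrawal long enough to cause persistence can miss ytgCR polarity, meaning loss of downstream RNA. Neither photographs nor trpA induction would therefore validate your negative.

1. Give one set 120 µM indolmycin to inhibit tryptophanyl-tRNA charging. Leave tryptophan out, because it competes. The HeLa schedule of 8 to 28 hours after infection is a starting point.
2. Give another interferon-gamma so that the host degrades its tryptophan. Start at 0.5 ng/mL and adjust dose and timing.
3. Retain replete wells and tryptophan-free vehicle wells.
4. Require ytgD:ytgA to decline against controls before trusting any negative. It normally starts at one fifth or less, so a low value alone proves nothing.
5. Calculate 2^(Ct5′ − Ct3′) for your candidate and tryptophan-free groEL_1, using primers of 95–105% efficiency.

Your candidate may still stay flat, since consecutive tryptophan codons do not guarantee polarity. Evidence for the treatment difference is thin and no severity threshold is known, which is why you need the positive control in your own RNA.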